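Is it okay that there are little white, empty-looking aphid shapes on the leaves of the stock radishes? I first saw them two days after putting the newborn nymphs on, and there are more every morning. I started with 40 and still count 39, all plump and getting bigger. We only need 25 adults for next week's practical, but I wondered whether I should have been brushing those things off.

Yes, that's perfectly normal. Those are the skins your aphids shed as they grow. Each nymph molts four times before adulthood, so yours could leave over 150, and 39 plump survivors out of 40 is excellent.

There's no need to brush them off, since they're harmless and you could knock off feeding aphids. Just keep the radishes watered at the base. At around 20°C, expect adults roughly seven to ten days after birth, so you should comfortably have your 25. Tiny new nymphs will tell you they've matured. Save a few skins for the practical, as they show the legs and antennae nicely under a microscope.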